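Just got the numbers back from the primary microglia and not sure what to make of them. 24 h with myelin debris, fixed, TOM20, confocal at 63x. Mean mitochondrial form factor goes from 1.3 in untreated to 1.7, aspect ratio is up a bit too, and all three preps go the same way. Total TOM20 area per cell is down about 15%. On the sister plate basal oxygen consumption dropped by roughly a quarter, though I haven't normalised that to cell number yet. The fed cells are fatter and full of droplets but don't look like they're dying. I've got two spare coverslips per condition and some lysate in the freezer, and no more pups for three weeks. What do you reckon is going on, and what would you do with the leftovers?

My best bet is that droplets are crowding mitochondria together, so neighbours get segmented as one irregular object. That would raise form factor more than aspect ratio and shrink apparent area. Real elongation or fission is next: at 1.3 your controls are nearly dots, so budding during fission could also raise both indices. Then comes loss of small mitochondria through mitophagy or thresholding. I wouldn't interpret the oxygen drop yet, since cell loss could explain it all.

- Start with the existing data. Normalise oxygen consumption to nuclei if you kept the plate, since myelin contaminates protein assays. Then overlay masks on raw slices. Clumps between droplets suggest crowding, longer tubules in droplet-free regions suggest elongation, buds or dumbbells hint at fission, and missed puncta mean the threshold needs adjusting.
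- Stain one coverslip per condition for TOM20, BODIPY 493/503 and LAMP1, using saponin to preserve droplets. Take stacks at 0.2 µm steps and measure volume and branch length, because fatter cells put more mitochondria outside any one plane. More TOM20 inside lysosomes would suggest mitophagy.
- Blot for TOM20, HSP60 and respiratory chain subunits against histone H3. A shared fall supports lost mitochondrial mass. If there is enough lysate, add OPA1 and total and phospho-Ser616 DRP1.

Keep the second coverslips in PBS with azide at 4 °C for follow-up. When pups arrive, compare 6 and 24 hours, with live TMRM and a respiratory stress test normalised to cell count. If the shapes remain ambiguous, add EM at 24 hours, where smaller mitochondrial profiles would support fragmentation and longer ones elongation.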